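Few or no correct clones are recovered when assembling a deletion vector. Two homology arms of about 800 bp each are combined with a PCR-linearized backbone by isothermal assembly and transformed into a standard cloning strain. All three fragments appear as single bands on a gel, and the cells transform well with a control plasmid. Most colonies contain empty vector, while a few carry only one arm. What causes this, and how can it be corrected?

The empty colonies most likely come from circular template carried over from the backbone PCR, which transforms efficiently even when invisible on a gel. Repeat that PCR with 0.1 to 1 ng of template, digest with DpnI for one to two hours at 37 °C, and gel purify.

The single-arm clones suggest a second problem at the junctions. Check on the intended map that all three overlaps, especially the one between the arms, are correctly oriented, unique, 25 to 40 bp long and free of strong hairpins. Repeated polylinker sequence at the backbone ends can also let it close on itself.

To distinguish these causes, transform equal amounts of backbone alone, with and without assembly mix. Colonies without assembly point to template, while an increase after assembly points to self-closure. PCR across each junction of the full reaction can reveal a failing join.

For the next attempt, use 50 to 100 ng of backbone with a two- to threefold molar excess of each purified arm, incubate at 50 °C for 60 minutes, and screen colonies with primers flanking the insert.

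If that fails, fuse the arms by overlap extension PCR and assemble two pieces, preferably using a restriction-cut backbone. If the same arm is always missing despite sound overlaps, it may be toxic, so grow transformants at 30 °C or shift its boundaries.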